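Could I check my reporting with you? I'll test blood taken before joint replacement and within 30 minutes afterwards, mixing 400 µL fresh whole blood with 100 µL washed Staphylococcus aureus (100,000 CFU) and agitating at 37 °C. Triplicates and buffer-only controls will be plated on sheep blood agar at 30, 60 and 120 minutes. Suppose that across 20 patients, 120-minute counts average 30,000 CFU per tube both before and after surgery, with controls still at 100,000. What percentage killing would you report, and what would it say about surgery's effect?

Let's put the numbers up first. We add 100,000 CFU and recover 30,000, while the buffer controls hold steady, so the loss depends on blood.

Could nearly undiluted blood suppress killing through a prozone effect and hide a difference? That would require enough excess or blocking antibody to limit opsonisation in most patients. Yet 80% blood is close to the conditions in which these defences normally work, and we see substantial loss. With 30% surviving, we also have room to detect either improvement or impairment, so masking is unlikely.

Could clumping imitate killing? S. aureus binds fibrinogen, and a clump gives one colony. To explain the whole drop, though, we'd need three or four original units in every clump. At only 200,000 CFU per mL, the bacteria are sparse and outnumbered by neutrophils more than tenfold, roughly, so uptake should dominate over their meeting one another.

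We should also note when prophylactic antibiotic was given. If only the second sample contains an active drug, it could offset weaker host killing. Equal counts would require a fairly close cancellation, so that is a less likely reading, but the timing belongs in the report.

We'd report 70% net killing at 120 minutes, calculated as 100 × (1 − 30,000/100,000), both before and after surgery. With the confidence interval for the paired difference alongside, we'd conclude that surgery produced no detectable change in whole-blood killing of this strain within 30 minutes of the operation.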